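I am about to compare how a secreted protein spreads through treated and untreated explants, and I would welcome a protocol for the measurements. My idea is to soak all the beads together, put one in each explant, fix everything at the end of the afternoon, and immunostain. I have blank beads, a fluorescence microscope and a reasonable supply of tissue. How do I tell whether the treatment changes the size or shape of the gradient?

Add earlier fixations and measure the beads themselves. Treated tissue can deplete its source, so a gradient that initially exceeds the control may be barely visible by evening. Your design would make that look like poor spreading.

1. Fix both groups in parallel at several times, starting with one, two and four hours. Include blank beads.

2. In every explant, measure a thin band just within the bead's outer edge. If it saturates, add a shorter exposure with identical settings across groups.

3. Measure the tissue in 10 µm rings reaching about 200 µm. Subtract the corresponding blank background from bead and tissue readings, then scale to a single reference, such as the earliest controls' mean first ring.

4. Find the area under each profile and select a decay model from its residuals. An exponential gives a straight semilog plot. A power law follows log I = a + b log d, with intensity I and distance d from the edge in micrometres. Here b describes decay and a estimates log intensity at 1 µm.

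5. Before comparing gradients, test bead signal against treatment and time by two-way ANOVA, and inspect the confidence intervals. Check that the intercepts tell the same story, although they come from tissue and cannot substitute for bead readings.

6. Let that comparison govern your conclusion. With matched beads, attribute area and slope differences to the tissue. With unequal beads, report the depletion and use earlier, matched times. Dividing by final bead signal is unvalidated because earlier output also built the gradient. If only a depleted endpoint is usable, say that source and tissue effects are inseparable.

7. Call a group's gradient steady only if its successive profiles agree.

The evidence for depletion comes from one ligand in one tissue, and not every perturbation causes it. Your own time course will show whether and when it matters.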